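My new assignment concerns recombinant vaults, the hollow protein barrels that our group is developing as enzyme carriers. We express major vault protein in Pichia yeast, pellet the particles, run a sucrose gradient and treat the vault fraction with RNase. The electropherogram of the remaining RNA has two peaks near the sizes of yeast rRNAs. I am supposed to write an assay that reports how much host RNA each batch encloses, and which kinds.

What would this fraction contain if the yeast made no vaults? Without knowing that, I cannot assign either peak to the barrels. Ribosomal material may sediment alongside them and partly resist RNase, and an autoscaled trace makes even a tiny residue look impressive.

So the assay needs an empty-vector strain, induced and purified beside the producer from an equal cell count. I will collect the same gradient depth from each and keep all later handling identical, over three independent cultures. A buffer blank would miss everything the yeast contributes.

For quantity, I will compare nanograms recovered and run rRNA RT-qPCR on equal volumes. For identity, I will sequence both and calculate vault counts per million divided by control counts per million, provisionally accepting ratios of eight or more with an edgeR adjusted p under 0.01. Before writing "enclosed," I need disruption to make those RNAs digestible in a way the disrupted control cannot explain.

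Unenriched species will be reported as indistinguishable from background, which leaves random trapping possible. I am borrowing from limited capsid evidence, so the yeast background needs measuring afresh.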